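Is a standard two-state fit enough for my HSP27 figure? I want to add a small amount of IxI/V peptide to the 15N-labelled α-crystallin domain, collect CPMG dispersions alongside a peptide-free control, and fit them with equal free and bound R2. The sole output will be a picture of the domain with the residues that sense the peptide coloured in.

Yes. Equal R2 causes trouble with this complex when you turn the fitted bound population into an affinity, because Kd comes out around ten times the titration value even from a convincing fit. Your figure uses neither a population nor a Kd. It depends on which residues gain dispersion when peptide is added, and the ordinary fit gets their shift differences right. Run the analysis as you planned, and colour the residues that show peptide-dependent dispersion relative to your control.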